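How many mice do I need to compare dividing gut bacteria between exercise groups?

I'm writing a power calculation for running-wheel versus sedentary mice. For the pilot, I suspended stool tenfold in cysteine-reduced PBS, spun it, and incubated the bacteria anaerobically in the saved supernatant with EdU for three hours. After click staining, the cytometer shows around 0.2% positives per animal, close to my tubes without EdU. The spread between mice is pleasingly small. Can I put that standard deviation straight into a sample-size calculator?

Numbers like these arise when hardly any cells incorporate EdU and the gate catches only background. That is the expected outcome in diluted fecal supernatant, which probably cannot sustain replication. Your small standard deviation therefore describes staining and instrument noise, and it says little about how many mice you need.

Repeat the pilot with the saved supernatant mixed 1:1 with reduced BHI broth containing hemin. Keep the three-hour anaerobic incubation, using 20 µM EdU at 37°C. Raising the EdU concentration is no substitute for changing the medium.

Run a pure-broth tube alongside it. The mixture should give comparable labeling, though that has only been established narrowly. If broth labels and the mixture does not, try 75% broth. If neither labels, check the click reagents and anaerobic handling.

For each mouse, calculate positives divided by all DNA-stained cells, then subtract the same fraction from its clicked no-EdU tube. Use the spread of those corrected values in your power calculation, preferably from the cohort you will study. Name the endpoint replication potential, since you are supplying nutrients outside the gut.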